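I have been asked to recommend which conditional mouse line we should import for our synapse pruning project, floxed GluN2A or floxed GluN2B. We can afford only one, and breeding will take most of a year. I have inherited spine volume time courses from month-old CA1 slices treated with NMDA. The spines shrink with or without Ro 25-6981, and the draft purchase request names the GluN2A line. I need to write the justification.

I cannot justify that order from these files. Ro 25-6981 lowers current allosterically, whereas this shrinkage relies on agonist binding and the GluN2B tail. It would persist even with half the current gone, so we have not excluded GluN2B.

Before we spend anything, I will block the glutamate site with 2 µM conantokin-G, starting 40 minutes before recording and never washing it out. Alongside vehicle controls, I will image 30 minutes of baseline, give 20 µM NMDA for 3 minutes, and follow the spines for an hour. I will normalize background-subtracted, brightness-corrected fluorescence to baseline, drop runs whose baseline drifts over 7%, and compare animal means at 50–60 minutes, initially with eight or nine mice per arm.

If most of the shrinkage goes, I will recommend the GluN2B line. That is what I expect, since shrinkage generally survives GluN2A deletion. If it stays, I will check that the peptide inhibits NMDA receptor responses before deciding. We will still need the mice, because the peptide's selectivity is only partly established.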